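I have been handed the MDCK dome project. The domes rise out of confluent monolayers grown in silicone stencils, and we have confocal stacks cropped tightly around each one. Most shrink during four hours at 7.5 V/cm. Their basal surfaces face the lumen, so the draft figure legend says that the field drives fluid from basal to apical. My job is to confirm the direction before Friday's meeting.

First I need to stop the monolayer from crawling. A DC field drives collective migration, which can deflate a dome even while transport is inward, probably by making its rim fail. More replicates would only repeat the wrong sign.

I will titrate the PI3K inhibitor LY294002 on flat sheets until velocity along the field is near zero. About 25 µM should be close, while twice that can reverse migration. The stencils absorb drug, so they come off before the hour of preincubation, and the same dose goes in the perfusate. I need field and sham runs, each with and without drug.

Our crops are too tight. Stalling can be patchy, so I must track the cells around every dome. I will set one speed cutoff from sham motion, blind to volume, and report domes above it separately. For the rest, I will divide volume by baseline and compare with drug-treated shams.

I expect inflation. That expectation rests on one cell line and one inhibitor, so I will check that shrinkage gives way to swelling as local speed falls. The legend must wait.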